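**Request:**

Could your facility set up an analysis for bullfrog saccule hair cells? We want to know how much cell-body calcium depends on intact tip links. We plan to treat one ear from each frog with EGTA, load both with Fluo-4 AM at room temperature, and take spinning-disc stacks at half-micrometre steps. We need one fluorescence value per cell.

**Reply:** Reducing a cell to one value assumes that its parts act alike. Otherwise, a strong effect in one part gets watered down. The Canadian FRAX calculator has a related weakness: grouping everyone with a previous fracture together understates the risk for people with several.

In chick hair cells, the upper soma stays bright after transduction stops, probably from dye sequestered in organelles, even with brief room-temperature loading. We suspect the same in frog. If so, including it would understate the dependence you want to measure.

We'll first plot brightness from bundle to base in several cells from each ear. If apical puncta persist while the base dims, we'll report mean intensity from the lower half, stopping just inside the basal pole and keeping below the puncta by one common rule. We'll then normalise to the untreated ear. That region loses about half its fluorescence in chick, but the frog value must be measured.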